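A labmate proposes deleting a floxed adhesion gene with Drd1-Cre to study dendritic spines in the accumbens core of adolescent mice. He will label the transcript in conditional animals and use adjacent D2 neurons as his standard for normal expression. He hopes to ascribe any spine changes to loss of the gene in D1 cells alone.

Add Cre-negative and germline-null tissue to the same staining run, and score D1 and D2 cells blind against both. Neighboring cells can be a false standard. With floxed Sulf1 and one GENSAT Drd1-Cre line, most D2 neurons in the adult male shell lose detectable mRNA alongside the intended cells. Whether this carries over to his gene, age and region is unsettled, so he should look. If D1 signal resembles nulls and D2 signal resembles controls, he can call the knockout locally selective. If both drop, he should withhold the D1-only attribution.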